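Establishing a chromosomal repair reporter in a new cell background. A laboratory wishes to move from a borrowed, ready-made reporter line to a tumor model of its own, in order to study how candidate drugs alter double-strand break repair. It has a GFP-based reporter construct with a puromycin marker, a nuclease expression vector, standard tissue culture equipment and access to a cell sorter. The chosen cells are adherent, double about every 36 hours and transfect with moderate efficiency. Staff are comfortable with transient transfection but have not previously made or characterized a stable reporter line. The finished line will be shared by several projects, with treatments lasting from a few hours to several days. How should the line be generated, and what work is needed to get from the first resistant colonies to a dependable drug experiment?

I would make several single-copy clones, choose them by their response to cutting, and validate them against the borrowed line. Allow three to four months with these cells.

First, confirm cell identity and mycoplasma status, and check that the model is proficient in the pathway being measured. Run a puromycin kill curve, roughly 0.25 to 5 µg/mL, and choose the lowest dose that kills everything within five to seven days. Linearize the reporter in its backbone, transfect a modest amount to limit tandem insertions, and start selection after 48 hours alongside a mock plate. Electroporation is a good alternative if lipid delivery gives mostly multicopy clones.

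Expect colonies in three to four weeks. Pick 24 to 48, or sort single GFP-negative cells into conditioned medium, assuming repair switches GFP on. Freeze backups early. Screen each clone with nuclease or empty vector, plus a red transfection marker, and read at 72 to 96 hours. Aim for background below about 0.1% and induced GFP of at least 1 to 2%. Check the best clones for copy number by digital PCR and integrity by PCR across the cassette, or use a Southern blot for both. Keep two or three that grow like the parent. If the cells resist cloning, a sorted pool is workable, though more prone to drift.

Next, confirm pathway dependence, using RAD51 or BRCA2 depletion for HR, for example. Bank the clones, check that the response survives a month of culture, and limit working stocks to about ten passages.

Finally, establish tolerated doses for each treatment schedule. Short treatments must overlap cutting and repair, so nuclease mRNA or an inducible nuclease may suit them better. Long treatments need viability and cell cycle measurements. Include vehicle, uncut cells with and without each drug at matched dose and duration, a pathway control and an intact GFP control, across three independent experiments. Read the uncut wells first, because an occasional drug raises GFP without the nuclease and can hide real inhibition. If that rise is appreciable next to the induced signal, treat the result as confounded and remeasure with a pre-cut, non-replicating reporter plasmid. Splitting one transfection among treatments removes much of the noise, and key findings should hold in a second clone.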